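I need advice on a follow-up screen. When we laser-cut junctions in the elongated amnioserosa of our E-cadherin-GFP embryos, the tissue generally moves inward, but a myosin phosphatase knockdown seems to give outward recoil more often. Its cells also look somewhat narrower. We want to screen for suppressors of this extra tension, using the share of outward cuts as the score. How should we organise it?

Establish that the score measures tension before ordering stocks. Amnioserosa nuclei often stretch under adjacent junctions, and shots that catch one are associated with outward movement. Narrower cells might simply put more nuclei in your beam, in which case you could end up screening for cell shape.

Bring histone-RFP into both knockdown and control. Use trial shots to gauge the damaged zone, then acquire a two-colour stack just before each cut and keep that zone clear of all nuclei. Add a separate series aimed over nuclei, since the association has no established mechanism or frequency and needs checking in your hands.

Rescan afterwards and have a labmate call hits without seeing genotype or recoil. Tabulate direction by hit status for each genotype. Your existing outward cases lack this information, so treat them as possibly artefactual.

Go ahead if the knockdown still gives more outward movement among cuts that spare nuclei, and retain the label and aiming rule throughout the screen. If the difference disappears, these cuts give you no evidence of extra tension to suppress.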